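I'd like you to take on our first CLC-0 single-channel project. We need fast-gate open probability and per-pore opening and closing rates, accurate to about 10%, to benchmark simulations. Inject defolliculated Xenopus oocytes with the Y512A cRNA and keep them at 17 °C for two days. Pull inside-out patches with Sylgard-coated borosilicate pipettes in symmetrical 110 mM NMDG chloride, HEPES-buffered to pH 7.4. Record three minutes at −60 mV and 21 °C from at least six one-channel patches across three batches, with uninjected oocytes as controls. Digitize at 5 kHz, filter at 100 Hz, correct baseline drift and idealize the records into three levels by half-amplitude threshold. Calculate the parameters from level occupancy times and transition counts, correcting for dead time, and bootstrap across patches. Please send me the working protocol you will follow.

The amplifier reports total patch current, so the protocol depends on whether each level means what we assign to it. I would expect roughly 0.5 pA per pore at −60 mV, although the mutation could alter that. A 100 Hz filter gives a dead time near 1.8 ms, against likely dwell times of roughly ten to a few tens of milliseconds. Your missed-event correction should cope, and widening the bandwidth would add noise.

The zero level is more ambiguous. Two closed fast gates look exactly like one closed common gate. Y512A should suppress common gating, so I see no reason to change construct, but residual closures would matter. If they occupied a tenth of the record, open probability would read 10% low, and the opening rate from the zero level could be far worse. Bootstrapping would preserve that bias.

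Oocytes also carry abundant calcium-activated chloride channels. NMDG removes most cation current, but unchelated solutions can contain micromolar calcium, enough to activate these channels and blur subpicoampere steps. Rundown helps, but is variable, and uninjected controls would reveal this background without removing it from our patches.

I will follow your protocol with two additions. I will inject Y512A, incubate for two days at 17 °C, and excise into symmetrical 110 mM NMDG chloride at pH 7.4, with the first addition being 1 mM EGTA in the bath. I will record three minutes at −60 mV and 21 °C from at least six one-channel patches across three batches, keeping your controls, sampling, filtering and idealization. The second addition is to exclude zero-level closures too long to belong to the fast exponential component, confirming that the remaining occupancies are binomial. Open probability will be half the mean number of open pores, and opening and closing rates will be transition counts divided by closed and open pore-time respectively, corrected for dead time and bootstrapped across patches. I am moderately confident this will reach 10% accuracy.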